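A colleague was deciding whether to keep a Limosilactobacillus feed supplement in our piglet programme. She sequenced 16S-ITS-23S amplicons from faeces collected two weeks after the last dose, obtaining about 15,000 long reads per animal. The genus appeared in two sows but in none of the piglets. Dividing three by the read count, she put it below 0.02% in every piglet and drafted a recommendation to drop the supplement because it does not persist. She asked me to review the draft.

A genus can make up a tenth or more of a community and still yield no long-amplicon reads. Her bound should be approximately 3/(N × r), where N is the read count and r is recovery relative to the community. She assumed r was one, but it could be near zero. The sows do not establish recovery in piglets, which may carry different strains.

I advised holding the recommendation and testing the same piglet DNA by genus-specific qPCR with different primers, alongside total bacterial qPCR, known positives and extraction blanks. A signal clearly above the blanks would make the sequencing result a false negative. Otherwise, the ceiling is that assay's validated detection limit, as a share of 16S copies. Until then, her draft should say "not detected", with no percentage and no verdict on persistence.

Evidence for such dropout is limited, and laboratories report mixed results. She can check our workflow by putting a mock community containing the supplement strain through every stage, from extraction to classification.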